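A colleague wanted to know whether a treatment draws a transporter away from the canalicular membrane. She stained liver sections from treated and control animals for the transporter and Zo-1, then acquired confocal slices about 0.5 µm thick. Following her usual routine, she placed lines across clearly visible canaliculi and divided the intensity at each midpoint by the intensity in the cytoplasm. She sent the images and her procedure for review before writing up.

A conclusion based on those midpoints would probably make retrieval look smaller than it is. A thin slice can run through transporter-bearing microvilli or through open lumen, so even a healthy canaliculus may be dark in the middle. Switching to inside/total retains that ambiguous region and can miss the effect altogether. The essential repair is to measure at the tight junctions, where balanced Zo-1 peaks place membrane in the focal plane.

1. Using 0.1 µm pixels, take profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. Try longer ones first to see where the transporter signal levels off.

2. Screen with the Zo-1 channel alone. Accept flat tails, a peak separation of 0.8–2.5 µm, heights within 15%, and a valley below 20% of the weaker peak. Uneven peaks suggest tilt. Adapt the separation to the tissue, and expect that automated screening may pass only a few percent.

3. Rank the accepted profiles with equal weight on symmetry and valley depth, and take the top 20–30 in each image.

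4. Total the transporter signal from both sides in three zones. M is 0.5 µm wide and centered on each Zo-1 peak, N is the following 0.5 µm outward, and F is a 1 µm stretch of deeper cytoplasm. The center contributes to none of them.

5. Compute M/(N + F). A decrease indicates retrieval.

6. Compare groups using animals as replicates, since individual profiles overlap widely.

7. Verify that the mean Zo-1 trace has two symmetric peaks, that controls resemble one another, and that known retrieval reduces the ratio. Report whole-profile variance as a second readout.

These checks matter because the evidence ranking the measures is limited and the optical explanation has not been tested directly. The procedure needs two resolved junction peaks, and other tissues or thicker sections require fresh validation.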